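Reagents used to watch living cells can also change them. Sensitive calcium indicators, strongly expressed in the mouse dentate gyrus, make neurons more excitable, possibly by buffering calcium. Seizures can follow weeks later, falling between an early check and a final one that both look normal.

Likewise, fluorescent probes for the membrane lipid PI3P occupy the lipid they mark. This disperses a recycling compartment that depends on it, although cargo still leaves the cell on time. In both cases, reassuring checks conceal an altered system.

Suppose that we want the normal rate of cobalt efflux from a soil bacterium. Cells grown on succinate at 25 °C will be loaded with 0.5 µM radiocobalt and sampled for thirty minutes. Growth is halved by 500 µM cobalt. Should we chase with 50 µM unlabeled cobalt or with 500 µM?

The chase corresponds to the probes, and cobalt handling to the process they disturb, though no shared mechanism is implied. The stronger solution should block tracer re-entry better, but might inhibit the cells or dilute their internal label, making export look sluggish.

Choose 50 µM, still a hundredfold excess, because a chase also doses the cells. With zinc, a tenfold rise to the half-inhibitory concentration can reduce measured efflux by about 40%. Whether cobalt does this needs checking. Pilot 50, 150 and 500 µM, measuring cellular cobalt by ICP-MS before and after. Exclude doses that combine slower label loss with sharply increased content.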